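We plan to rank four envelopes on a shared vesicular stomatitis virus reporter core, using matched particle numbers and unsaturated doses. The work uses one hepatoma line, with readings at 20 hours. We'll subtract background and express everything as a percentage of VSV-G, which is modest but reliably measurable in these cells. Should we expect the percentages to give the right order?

Unequal doses would be the usual concern, but you have matched particle numbers. That leaves a shared yardstick with quirks of its own, which can pass into everything measured against it. On exon arrays, for instance, overestimating a gene's rise makes its segments falsely look skipped.

Your line may indeed admit VSV-G poorly while admitting other glycoproteins well. That would inflate your percentages, and in a comparison between lines it could make the wrong line look best.

But you are ranking within one line, so all four values are divided by the same positive number. Even a tenfold VSV-G deficit would multiply each by ten and leave their order untouched. Expect the same ranking as the background-subtracted signals give. Go ahead with the percentages, and list the envelopes from highest to lowest.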